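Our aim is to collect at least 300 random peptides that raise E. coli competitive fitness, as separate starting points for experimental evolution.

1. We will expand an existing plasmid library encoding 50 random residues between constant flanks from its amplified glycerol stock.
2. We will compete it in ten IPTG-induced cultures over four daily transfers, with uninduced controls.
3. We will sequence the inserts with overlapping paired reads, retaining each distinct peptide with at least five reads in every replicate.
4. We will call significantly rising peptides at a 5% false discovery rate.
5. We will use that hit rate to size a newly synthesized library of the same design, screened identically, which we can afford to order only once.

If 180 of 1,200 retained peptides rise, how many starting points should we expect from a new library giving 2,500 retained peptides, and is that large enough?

The arithmetic gives 15% of 2,500, or 375 hits, and about 356 after allowing for false discoveries. That clears 300, but only if each distinct peptide in the old library represents an independent draw of the kind the new synthesis will supply.

I doubt that it does. The old library has been cloned, amplified and regrown, so an abundant founder can have descendants differing by a residue or two. Step 3 counts each as a separate peptide. If the founder rises, its relatives will probably rise with it, and one discovery becomes many hits. Because successful, abundant founders are also the likeliest to have variants above the read threshold, this could inflate the numerator more than the denominator. Such relatives would not be separate starting points for evolution in any case.

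Do the existing safeguards deal with this? Overlapping reads remove most sequencing errors, but real mutations appear in both reads. Requiring five reads in every replicate removes sporadic artifacts, but all ten cultures inherit the same variants from the stock. The false discovery rate does not help either, since the relatives really are rising. Fortunately, unrelated sequences of 50 random residues will essentially never be near matches, so families should be easy to recognize.

I also wonder what a rise means. The uninduced controls help exclude advantages unrelated to expression, but a harmless peptide can gain frequency under induction simply because others are toxic. That would make even independent hits an overestimate of peptides that improve fitness.

The margin is thin, since we need a true rate of 12%. Purely as an illustration, if the 180 hits collapsed into 60 families among 1,000 in total, the rate would be 6%. We would then expect 150 starting points from 2,500 independent peptides and need well over 5,000.

So I would not accept 375 or order on that basis. I would cluster the existing reads by their random region, call hits once per founder family, and size the new library in independent retained founders from the lower confidence bound of that rate. My one precaution is to include a tagged empty vector in the competition and count only families that beat it. I am confident that these totals cannot establish that 2,500 is enough, and I expect it to fall short.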